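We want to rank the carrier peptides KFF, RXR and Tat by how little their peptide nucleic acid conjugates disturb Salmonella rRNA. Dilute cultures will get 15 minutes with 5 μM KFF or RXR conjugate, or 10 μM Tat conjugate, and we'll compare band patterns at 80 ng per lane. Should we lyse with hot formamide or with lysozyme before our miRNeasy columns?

Unequal yields might seem the obstacle, but loading a fixed mass takes care of that. The less obvious assumption is that one preparation will be equally faithful under every treatment. If it misbehaves with just one, identical handling still produces a biased ranking.

Here the bias would fall on Tat. At your dose, its conjugate leaves 23S and 16S bands strongly shifted after hot formamide lysis, and columns don't correct this. The unexplained shift is absent with lysozyme, and isn't reported for free Tat or your other two conjugates. You could therefore reject a useful carrier for damage it never did.

Take the lysozyme route. Stop the cultures with RNAprotect Bacteria, pellet, and resuspend in TE, pH 8.0, containing 0.5 mg/mL enzyme. After 5 minutes at room temperature, add 3.5 volumes of RLT, then 1.5 times the resulting volume of absolute ethanol, and load the columns. Confirm the extraction separately for every intact conjugate, scrambled versions included, by checking that its rRNA lines up with untreated RNA.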